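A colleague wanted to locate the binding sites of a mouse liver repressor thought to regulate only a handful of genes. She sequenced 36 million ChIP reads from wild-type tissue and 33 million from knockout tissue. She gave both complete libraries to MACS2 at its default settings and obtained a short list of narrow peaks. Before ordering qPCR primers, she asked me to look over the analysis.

My review found nothing to change. A short list deserves suspicion when the ChIP library is roughly ten or more times deeper than its control. MACS2's internal scaling can then lose real sites, so one calls random subsets near the control's depth and checks completeness with relaxed calls filtered by irreproducible discovery rate. Her libraries, at 36 and 33 million reads, are already balanced, and subsampling would only discard information. She was right to use every read, and she can go ahead with ChIP-qPCR against the knockout.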